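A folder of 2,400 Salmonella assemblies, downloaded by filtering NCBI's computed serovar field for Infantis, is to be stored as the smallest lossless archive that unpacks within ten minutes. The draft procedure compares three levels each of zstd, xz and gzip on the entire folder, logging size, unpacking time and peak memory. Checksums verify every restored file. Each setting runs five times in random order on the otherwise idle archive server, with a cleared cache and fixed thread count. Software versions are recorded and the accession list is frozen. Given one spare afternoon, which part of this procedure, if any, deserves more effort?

At roughly five million bases each, 2,400 assemblies come to about 12 GB. Because they all belong to one serovar, most of each genome is nearly identical to sequence in the others. The archive's size will therefore depend mainly on whether the compressor can see from one genome into earlier ones.

Changing levels explores that only incidentally. Gzip looks back 32 KB, so it will never reach the previous genome. Ordinary zstd levels look back a few megabytes, spanning one or two genomes at best, and the highest xz preset reaches 64 MB, or about a dozen. An explicitly enlarged window can cover hundreds. That matters even among close relatives, since contig orientation and FASTA line breaks make identical DNA look different as bytes, and more earlier genomes offer more chances of a long exact match. The draft could thus rank nine settings very precisely while missing a much smaller archive.

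Sorting the files by similarity might help too, but the serovar filter has already made most neighbours close relatives, and a large window further reduces the importance of order. I would not spend this afternoon building a tree. A few wrong serovar calls would cost only a little space, while the checksums and frozen accession list already settle what is stored and whether it comes back intact.

The timing needs less effort than planned. With input, version and threads fixed, size should not vary between runs, and unpacking in ten minutes requires only about 20 MB per second. Five repeats of slow compression could consume the afternoon without changing the choice.

Put the effort into the candidate settings, specifically window size. Drop gzip and the repeats, make one tar stream, and compare high-level zstd using --long=31 against xz with a dictionary of about 1 GB, as server memory allows. Keep the smallest archive that passes your existing checksum and unpacking tests, and store the unpacking command beside it, since zstd will need the long-window flag again.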